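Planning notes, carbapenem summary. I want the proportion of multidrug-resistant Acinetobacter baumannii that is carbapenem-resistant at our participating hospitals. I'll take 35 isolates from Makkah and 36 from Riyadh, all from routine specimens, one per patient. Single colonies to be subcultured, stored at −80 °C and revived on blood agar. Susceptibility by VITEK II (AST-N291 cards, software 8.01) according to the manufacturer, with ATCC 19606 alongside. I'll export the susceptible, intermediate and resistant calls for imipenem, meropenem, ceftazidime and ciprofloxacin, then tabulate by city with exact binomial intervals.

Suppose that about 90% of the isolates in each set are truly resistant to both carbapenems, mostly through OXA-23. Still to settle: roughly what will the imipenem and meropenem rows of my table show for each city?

Let's imagine that our table comes out wrong even though ATCC 19606 behaved on every run. That strain is carbapenem-susceptible, so it can't show us whether the cards detect resistance. The unseen failure would be resistant isolates being called susceptible or intermediate.

How often would that have to happen? We have about 32 resistant isolates per city, and each miscall moves the result by nearly three percentage points. To drag 90% down to 75%, we would need to miss five or six, about one in six. Automated calls are most fragile near a breakpoint, but OXA-23 in A. baumannii usually gives MICs of roughly 16 to 64 mg/L or more, against a CLSI resistance threshold of 8 mg/L. We might see an occasional borderline discrepancy, but five in one city is unlikely.

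Going back another step, could the isolates have lost resistance before testing? The control wouldn't reveal that either. However, the OXA-23 gene is generally stable over a few subcultures, whether chromosomal or plasmid-borne, and storage at −80 °C gives susceptible variants no chance to outgrow the rest. We would again need several independent losses, which this handling gives us little reason to expect.

So we should see about 90% resistant for both imipenem and meropenem in each city: around 31 or 32 of 35 in Makkah and 32 or 33 of 36 in Riyadh, with the remaining three or four susceptible or occasionally intermediate. The two drug rows should be identical or nearly so, with exact 95% intervals of roughly 75% to 97%. We can go ahead as planned.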